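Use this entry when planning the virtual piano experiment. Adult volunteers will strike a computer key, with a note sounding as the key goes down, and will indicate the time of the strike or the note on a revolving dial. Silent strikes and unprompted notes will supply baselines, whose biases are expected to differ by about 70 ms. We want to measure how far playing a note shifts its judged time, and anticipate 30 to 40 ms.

The delay between strike and note is zero, and that settles the choice of analysis. With a note delayed by 250 or 500 ms, a few answers about the wrong event can imitate 10 or 20 ms of binding, and each person's full distribution needs examining. Swapping simultaneous events has far less effect.

1. Calculate each volunteer's mean baseline error for strikes and for notes, because people read the dial with different biases for the two.

2. Subtract the matching baseline from each mean in the playing condition. This isolates the change that comes with pairing the events.

3. Record how much rare swaps could contribute, so that readers can see why means suffice. The amount is the swap rate times the separation between the baseline report distributions. Assuming a 4% rate, 70 ms gives about 3 ms, a small part of the anticipated effect.

4. Summarize the shifts across volunteers with means and confidence intervals. Rare swaps are unlikely to account for tens of milliseconds here, so use these estimates as the result.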